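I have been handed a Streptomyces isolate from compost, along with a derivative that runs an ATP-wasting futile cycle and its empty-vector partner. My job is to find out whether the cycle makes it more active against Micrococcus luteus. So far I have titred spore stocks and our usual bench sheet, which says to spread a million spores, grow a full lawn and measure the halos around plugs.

A crowded plate can induce antibiotics by itself, probably because the food runs out early. With a million spores, my control could be as short of energy as the derivative, and I would see nothing.

So I will compare them at 10³ viable spores per plate. The support for that number is slim and other labs' experience varies, so I will check it against 10⁴ and 10⁵. Every 9 cm dish gets 20 mL of R2YE with no added phosphate, since extra could silence both strains.

I will grow them at 28 °C and punch equally covered patches on days two, three and four. Dry weights from parallel cellophane plates will show whether a wider halo might just mean more mycelium. I want the condition where both grow reliably and the control barely inhibits, and I will repeat that one from fresh cultures.

Halos widen only with the logarithm of concentration. If they match, I will run agar and mycelium extracts on the same LC-MS before calling the cycle ineffective.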